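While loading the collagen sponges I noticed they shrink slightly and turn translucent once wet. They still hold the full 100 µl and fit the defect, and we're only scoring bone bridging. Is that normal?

Yes, that's normal. A dry collagen sponge looks white because its air-filled pores scatter light, and it turns translucent as liquid replaces the air. Wetting also softens the collagen, so the sponge draws in a little. Since yours hold the full 100 µl and still fit the defect, there's nothing to change for a bone bridging readout.

Keep cutting them to the same dry size, drip the solution on evenly, and give every group the same soak time. If you're loading BMP-2, at least 15 minutes is usual to let it bind. Keep them in a covered sterile dish so they don't dry while waiting.

The easiest place to lose dose is the transfer, so lift each sponge gently by an edge or on a spatula, keep it off gauze, and finish irrigation and suction before it goes in.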